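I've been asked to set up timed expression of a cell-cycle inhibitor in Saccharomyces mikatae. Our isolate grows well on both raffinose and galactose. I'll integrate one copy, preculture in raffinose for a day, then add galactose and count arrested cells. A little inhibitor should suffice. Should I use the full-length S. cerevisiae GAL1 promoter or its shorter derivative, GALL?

I'd normally wonder whether an unfamiliar yeast can use galactose, but this isolate's growth settles that.

What bothers me more is the temptation to treat a trimmed part as inactive. Partial damage can spare some activity, and a sensitive system will respond to it. I'm reminded of the targeting factor TRC40, whose supposedly dead binding groove still holds certain proteins, possibly through the very charges added to ruin it. The resemblance is only in the misplaced trust.

If my promoter is active during preculture, I'll start with slowed cells and may select ones that ignore the inhibitor, understating the arrest.

In S. cerevisiae, weaker doesn't mean tighter. GALL is about 50-fold below GAL1 after induction but above it in raffinose, probably because full Gal80 repression requires a pair of Gal4 sites that GALL has split. I can only suspect the same here. I'll favour GAL1, and test both in this isolate with single-copy, degron-free reporters in raffinose, subtracting reporter-free cells. Then I'll check that the finished strain grows like its parent before induction.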